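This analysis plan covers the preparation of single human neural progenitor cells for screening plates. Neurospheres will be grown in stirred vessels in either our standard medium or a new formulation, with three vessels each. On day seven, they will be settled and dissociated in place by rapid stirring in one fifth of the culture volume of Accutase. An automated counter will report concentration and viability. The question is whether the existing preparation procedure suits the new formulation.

The medium is changing ahead of a fast, low-volume stirring step, which is much harsher than culture. In pluripotent aggregates, that combination can remove half the cells while viability looks acceptable, because lysed cells escape counting. Whether neurospheres behave similarly is uncertain, so recovery will be our primary endpoint.

1. We will sample each fully suspended culture before settling and record the remaining volume.
2. We will digest the pelleted sample without stirring, matching enzyme time and temperature, confirm complete dispersal, and count in triplicate. Counts will be corrected to the original sample volume.
3. We will calculate percent recovery as 100 × total harvested cells / (pre-harvest density × remaining volume).
4. The standard-medium replicates will define the acceptance limit. Passing viability will not override a shortfall.

Matched enzyme exposure makes simple overdigestion an unlikely explanation for low recovery. We will treat shear sensitivity as the working hypothesis and test gentler dissociation. Adoption will require stable recovery, expansion, and morphology across at least three serial passages using the final procedure.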